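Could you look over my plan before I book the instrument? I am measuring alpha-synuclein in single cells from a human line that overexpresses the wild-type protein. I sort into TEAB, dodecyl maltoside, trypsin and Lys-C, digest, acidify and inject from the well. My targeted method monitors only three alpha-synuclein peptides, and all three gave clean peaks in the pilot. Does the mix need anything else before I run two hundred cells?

Keep your mix and run the cells. Unreduced digests lose peptides when cysteines stay in disulfides or oxidize, but wild-type human alpha-synuclein has no cysteine. A reducing agent therefore has nothing to recover for your assay. Randomize the injections and quantify your three peptides as usual.

If you later profile whole proteomes, consider DTT in the mix, prompt acidification without alkylation, and a search with unmodified cysteine. That has not helped in every laboratory, so compare wells with and without DTT at that point.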